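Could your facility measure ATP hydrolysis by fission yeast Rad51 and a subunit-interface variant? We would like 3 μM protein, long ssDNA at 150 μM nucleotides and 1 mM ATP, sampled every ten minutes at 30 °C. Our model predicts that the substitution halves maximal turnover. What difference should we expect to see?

Your request sets the stimulus high without trying anything intermediate, and useful output often tops out well before the input does. In furnace analysis of fluorine, heat creates the molecule being measured, but further heating weakens its signal.

With DNA at 50 nucleotides per protomer, you might similarly lose wild-type activity, see less than a twofold difference and reject a sound model.

Human RAD51 peaks around three nucleotides per protomer, and its decline thereafter can mask a defect of about that size. The yeast enzyme could level off instead, so we suggest running both proteins at 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides. We would judge your prediction from the maxima, and investigate binding if the variant needs more DNA to reach its own.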